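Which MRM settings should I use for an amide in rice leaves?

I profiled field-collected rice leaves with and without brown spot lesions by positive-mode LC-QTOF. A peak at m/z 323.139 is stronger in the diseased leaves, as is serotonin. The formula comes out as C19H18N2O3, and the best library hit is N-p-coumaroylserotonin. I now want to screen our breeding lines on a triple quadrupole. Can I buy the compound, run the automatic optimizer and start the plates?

Open the MS/MS spectrum of the leaf peak and find its acyl ion before you optimize anything. The optimizer will give you good settings for whatever is in the vial, whether or not your leaves contain it.

An oxygen can sit on either side of an amide bond without altering the precursor mass. Beer from Fusarium culmorum-infected barley malt shows why that matters. Its feature at this mass can rise with serotonin and broadly resemble coumaroylserotonin in MS/MS, yet give cinnamoyl at 131.050 instead of coumaroyl at 147.044. The extra oxygen is on the amine half. The evidence for that is limited to a narrow range of material, and your rice may well contain real coumaroylserotonin. Here is how to tell.

1. Subtract the leaf peak's acyl ion from 323.139. An ion at 147.044 leaves 176.095, fitting coumaroyl with serotonin. An ion at 131.049 leaves 192.090, fitting cinnamoyl with oxygenated serotonin or an isomer. An ion at 163.039 leaves 160.100, fitting caffeoyl with tryptamine.

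2. Make the observed acyl ion your main product ion, and optimize collision energy on diseased leaf extract. For cinnamoyl, use 323.1 → 131.05 and try 103.05 and 77.04 as qualifiers. Record 323.1 → 147.04 throughout development in any case.

3. Search for relatives with the same acyl group. For instance, 307.144 giving 131.050 and an amine ion at 177.103 would tentatively be cinnamoylserotonin.

4. Run the extract with and without added coumaroylserotonin. One peak that grows, with matching fragments, supports the library hit. An additional peak with a different acyl ion excludes it.

5. Confirm that your transitions coelute with the original feature and are stronger in diseased than in healthy leaves.

If retention and fragments both match, calibrate with the standard and start your plates. Otherwise, rank the lines by relative response under a putative name, since a neutral loss does not establish the amine's structure.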